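A mouse stem cell that loses one doubling a day has, after three days, only an eighth of its former share of the dish. Powerful differentiation factors slow and kill cells in this way. They transform gene expression within a day, yet a late screen can miss them because so few of their cells remain.

Now picture a fish tank dosed with antibiotics. Its waterborne bacteria diverge from those of untreated tanks, but a week after dosing ends they can look much the same, possibly because the water has been replaced. For quite different reasons, both experiments erase their own evidence as they run.

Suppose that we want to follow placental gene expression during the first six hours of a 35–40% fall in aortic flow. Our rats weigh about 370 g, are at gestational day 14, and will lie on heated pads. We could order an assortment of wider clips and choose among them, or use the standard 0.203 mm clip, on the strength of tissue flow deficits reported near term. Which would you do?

Ask when the supporting number was obtained. Whenever a system keeps changing after a push, a late reading can understate that push. Here the clip replaces the factor or antibiotic, and flow near term replaces the late harvest. What intervenes is probably circulatory compensation. Trust that reading, and we could publish the genes of severe ischemia as a response to moderate restriction.

So take the assortment. No analogy supplies the size, but a 0.23 mm clip cuts distal aortic flow by about 85% on placement, and 0.203 mm should be at least as severe. Begin at 0.43 mm, with 0.38 and 0.48 mm available. Under steady anesthesia, record from a transit-time probe below the clip site in pilot dams, for ten minutes before and five after. Flow depends nonlinearly on gap, so move in small steps until the drop is 35–40%.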